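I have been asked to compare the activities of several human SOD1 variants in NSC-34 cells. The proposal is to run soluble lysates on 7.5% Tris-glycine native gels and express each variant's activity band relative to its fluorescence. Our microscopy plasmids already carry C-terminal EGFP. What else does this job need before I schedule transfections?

I need each measured band to belong to my construct alone. These cells make mouse SOD1, and the EGFP fusion runs too close to it for reliable quantification. I would be counting host clearing as variant activity, with no warning from the fluorescence scan.

SOD1-tdTomato gives bands I can measure separately. That comes from practical use and doesn't tell me the tag leaves activity untouched. I'll reserve EGFP for microscopy and denaturing anti-GFP blots, reclone into tdTomato, include untransfected lysate, and calculate fusion clearing over matching fluorescence with the mouse band excluded.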